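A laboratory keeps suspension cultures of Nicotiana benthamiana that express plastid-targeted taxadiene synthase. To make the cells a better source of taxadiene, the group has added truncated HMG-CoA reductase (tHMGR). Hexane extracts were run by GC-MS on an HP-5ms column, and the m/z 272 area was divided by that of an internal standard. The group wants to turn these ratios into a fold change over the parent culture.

Start from what the detector adds up. The area in an integration window is A = aT + bU, where T is taxadiene, U is any other compound giving that ion there, and a and b are response factors. The area ratio equals the taxadiene ratio only if bU is negligible.

In this plant, HMGR and especially tHMGR raise a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. A can therefore rise severalfold with T constant. Dividing by an internal standard scales both terms equally. This is known from leaves, so cultured cells need checking.

The equation suggests three steps.

1. Set T to zero by expressing tHMGR in wild-type cells. Run these alongside empty-vector, synthase-only and combined cultures.
2. Detect U separately by scanning m/z 30–300 and tracing its extra ions, 218, 203, 175 and 147.
3. Remove U from the window by adjusting the oven program until mixed synthase-only and tHMGR-only extracts resolve.

Subtraction would assume that the synthase leaves U unchanged. Calculate the ratio from the resolved peak with taxadiene's full spectrum, or report it as undetermined.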